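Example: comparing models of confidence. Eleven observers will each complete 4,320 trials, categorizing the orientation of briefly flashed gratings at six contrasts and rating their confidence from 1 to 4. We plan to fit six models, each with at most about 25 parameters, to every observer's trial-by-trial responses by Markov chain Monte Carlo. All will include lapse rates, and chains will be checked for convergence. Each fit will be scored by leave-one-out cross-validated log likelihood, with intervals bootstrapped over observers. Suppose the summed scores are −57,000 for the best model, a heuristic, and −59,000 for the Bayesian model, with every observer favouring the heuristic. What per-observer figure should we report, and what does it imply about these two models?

We should report a mean advantage for the heuristic of about 182 log-likelihood units per observer, with its bootstrap interval. This is strong evidence that it predicts these responses better than the Bayesian model we fitted.

The summed difference is 2,000, and dividing by 11 gives 182. Spread over 4,320 trials, and assuming natural logarithms, that is about 0.042 per trial. The heuristic therefore assigns about 4% more probability to each observed response, as a geometric mean. This modest gain accumulates into a large difference over thousands of trials.

Extra flexibility is not a good explanation, because cross-validation scores predictions of held-out responses. Nor does one unusual observer determine the winner. All eleven agree, which gives a two-sided sign-test probability of about 0.001. The interval must be calculated from the individual differences, but it will lie above zero because every one is positive.

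The heuristic is thus the better description of confidence in this task, although winning the comparison does not establish that observers use that exact rule.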